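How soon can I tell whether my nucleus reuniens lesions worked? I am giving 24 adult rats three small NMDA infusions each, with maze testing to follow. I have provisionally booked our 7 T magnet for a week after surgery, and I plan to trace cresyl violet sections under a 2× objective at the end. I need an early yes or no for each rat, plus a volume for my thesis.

**Best answer:** NMDA causes rapid swelling, then neurons die within a smaller region and glia move in. Move your T2 scan to one hour, when brightness is most extensive and vehicle produces hardly any. A large patch indicates success, although it exaggerates volume roughly fivefold.

For your thesis, stain for NeuN and multiply summed neuron-free areas by the distance between sampled sections. Glia obscure cresyl violet borders, so your 2× tracing would capture about half, and less after long survival. Labs report mixed results, so verify your cutoff against histology, including vehicle rats.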